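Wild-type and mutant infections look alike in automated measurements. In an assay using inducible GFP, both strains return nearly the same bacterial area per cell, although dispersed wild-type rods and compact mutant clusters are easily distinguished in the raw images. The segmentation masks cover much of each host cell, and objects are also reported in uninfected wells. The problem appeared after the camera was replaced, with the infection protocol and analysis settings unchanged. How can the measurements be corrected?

The old intensity threshold is almost certainly too low for the new camera. A different offset, gain or bit depth can lift host autofluorescence above the cutoff, so the software measures host cell area in both infections. That also explains the objects in uninfected wells.

First compare pixel values in an uninfected cell with the threshold, and check that the import handles the new bit depth without automatic rescaling. Subtract the offset using dark frames, then remove diffuse background with a rolling ball or top-hat filter wider than the largest cluster. Start the new threshold near the 99.9th percentile of corrected uninfected cell intensities, and adjust it until those wells are nearly empty while dim rods remain detected. Apply the same settings to both strains.

Check pixel size and binning too, since these alter size filters and reported areas. Validate the mask overlays on about ten fields per condition, then reprocess everything acquired since the replacement. New images are needed only if bacteria are saturated or lost in noise. If thresholding still fails, train a pixel classifier such as ilastik on both strains and uninfected cells.

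Even correct masks can give similar total areas for dispersed and clustered bacteria, so also report object number, size and spread within each cell.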